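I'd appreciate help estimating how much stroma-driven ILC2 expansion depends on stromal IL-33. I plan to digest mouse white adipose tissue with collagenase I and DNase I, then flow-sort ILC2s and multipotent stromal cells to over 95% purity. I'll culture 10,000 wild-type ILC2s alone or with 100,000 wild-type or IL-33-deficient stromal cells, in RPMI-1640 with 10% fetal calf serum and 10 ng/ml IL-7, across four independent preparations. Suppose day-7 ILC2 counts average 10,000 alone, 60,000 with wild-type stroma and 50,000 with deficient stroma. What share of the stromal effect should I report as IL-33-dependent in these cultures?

Adipose stromal cells can support ILC2s through IL-33, other cytokines and direct contact. Deficient stroma removes the stromal IL-33 supply, while the ILC2-only wells show what IL-7 and serum sustain without help. The IL-33-dependent share is therefore the yield lost with deficient stroma divided by the total yield gained with wild-type stroma.

IL-33 is stored in the nucleus and released by damage, so one might wonder whether exposure during digestion primes the ILC2s and masks their dependence. However, sorting washes away free cytokine, and the same wild-type ILC2s enter all three conditions, so that history is shared. A few contaminating wild-type stromal cells are also unlikely to replace the missing supply. Even at 5% of the ILC2 input, they would number only 500, against 100,000 added stromal cells, and they would be present in the baseline wells too.

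Wild-type stroma adds 50,000 ILC2s above baseline, and deficient stroma adds 40,000. The dependent share is (60,000 − 50,000)/(60,000 − 10,000), or 20%.

Report that about 20% of the stroma-driven increase in day-7 ILC2 number depends on stromal IL-33 in these cultures, with about 80% retained without it. Calculate the fraction within each of the four preparations and give the mean and confidence interval, since a difference of 10,000 cells will be sensitive to variation between preparations.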